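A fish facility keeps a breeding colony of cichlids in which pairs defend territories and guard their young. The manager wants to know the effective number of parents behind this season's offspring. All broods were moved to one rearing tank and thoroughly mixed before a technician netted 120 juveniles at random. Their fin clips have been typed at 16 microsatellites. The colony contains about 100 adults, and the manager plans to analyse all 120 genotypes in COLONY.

Keep all 120 juveniles and use the ordinary sibship estimate. The justification follows from how siblings enter a sample.

When territorial families are sampled where they live, undispersed young turn up in clusters, and analysts thin nearby relatives. In a near-census, extending that thinning beyond a territory can unexpectedly depress the estimate, so the distance needs checking against demography. Here, the broods were mixed before random netting. A fish's chance of capture is unrelated to its home territory, so there are no clusters to correct and no distance to choose.

Suppose father i produced a fraction p_i of the young. Two randomly drawn juveniles both belong to him with probability approximately p_i squared. Adding over fathers gives P, the probability of sharing a father. If there were M equally successful fathers, P would equal 1/M, so the effective number of fathers is 1/P. Likewise, if Q is the probability of sharing a mother, the effective number of mothers, F, is 1/Q.

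Under random mating, the sexes combine as Ne = 4MF/(M + F). Substitution gives Ne = 4/(P + Q). Half siblings share one parent and full siblings share both, so Ne = 4/(H + 2S), where H and S are the fractions of all pairs that are half and full siblings. Random netting estimates these fractions fairly, and deleting relatives would distort them.

To apply this, check the genotypes and enter them with their error rates. Select a mating system that allows multiple partners if pairs changed during the season. Run COLONY's full-likelihood method, and repeat with another seed to confirm convergence. Check that the estimate is of the same order as the sample size. Then report it with its confidence interval as the effective number of breeders for this season, since the juveniles form a single cohort.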